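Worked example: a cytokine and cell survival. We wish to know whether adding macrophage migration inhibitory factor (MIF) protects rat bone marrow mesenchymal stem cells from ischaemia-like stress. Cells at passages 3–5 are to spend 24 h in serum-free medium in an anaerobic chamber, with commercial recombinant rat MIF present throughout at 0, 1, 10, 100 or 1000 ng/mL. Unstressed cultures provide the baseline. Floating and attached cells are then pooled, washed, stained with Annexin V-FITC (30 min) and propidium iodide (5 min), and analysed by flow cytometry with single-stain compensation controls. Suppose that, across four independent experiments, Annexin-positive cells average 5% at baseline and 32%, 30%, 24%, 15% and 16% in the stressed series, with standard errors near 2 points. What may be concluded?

I picture a cell losing its serum survival signals at once, then its oxygen over the next few hours as the medium and plastic degas. It turns to glycolysis, and over the day some of its neighbours commit to apoptosis. MIF is present from the outset, so it can act while that decision is being made. The rise from 5% to 32% shows a substantial stress with room to detect rescue.

Then the cell meets air, is detached and washed, and waits 35 minutes in stain. Could I be measuring reoxygenation injury or handling damage? New apoptosis generally takes hours to develop, so an hour or so of processing should mostly reveal commitments already made. Detachment can damage membranes faster, but the 5% baseline shows that handling is gentle on healthy cells. Stressed cells may be more fragile, yet every dose gets the same treatment. To explain the result, handling would have to cause about 17 points of extra positivity and be prevented by MIF in a graded way, which seems unlikely.

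I also wonder whether a dying cell escapes being counted. It tends to round up and float, but floaters are pooled with attached cells. Some will fragment or be lost in the wash, although MIF would have to make more than half of the dying cells vanish selectively to mimic this protection. I see no reason to expect that.

I conclude that this recombinant MIF protects the cells against 24 hours of serum and oxygen deprivation in a concentration-dependent way. There is no clear effect at 1 ng/mL, partial protection at 10 ng/mL, and a plateau by 100 ng/mL, where Annexin positivity falls from 32% to 15%, removing roughly 60% of the stress-induced excess. That makes 100 ng/mL a sensible working concentration. The mechanism, longer-term survival and benefit after transplantation remain separate questions.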